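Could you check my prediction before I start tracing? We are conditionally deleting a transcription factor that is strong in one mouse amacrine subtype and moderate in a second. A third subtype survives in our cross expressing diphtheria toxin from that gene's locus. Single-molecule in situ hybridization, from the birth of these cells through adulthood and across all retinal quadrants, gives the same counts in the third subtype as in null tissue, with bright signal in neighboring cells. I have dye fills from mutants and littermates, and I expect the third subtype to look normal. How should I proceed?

Your single-molecule counts match null tissue at every age and position, while neighboring cells show that the probe works. That is good evidence that the third subtype lacks the factor, so keep your prediction of no direct effect.

Survival in the ablation cross would have been insufficient alone. A weakly active locus may make too little toxin to kill a cell while making enough factor to shape it. In that case, deletion can shift even the lowest-expressing subtype in the same direction as its relatives. You have already looked for that weak expression with a sensitive assay and found none.

Go ahead with the ordinary comparison. Trace the fills blind to genotype, confirm subtype by stratification and markers, and compare soma area, arbor area and branching in matched retinal regions. Treat the mouse as the unit of replication, count cells to check for loss, and report differences with confidence intervals. If the third subtype does change, look first for an indirect effect of its altered neighbors.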